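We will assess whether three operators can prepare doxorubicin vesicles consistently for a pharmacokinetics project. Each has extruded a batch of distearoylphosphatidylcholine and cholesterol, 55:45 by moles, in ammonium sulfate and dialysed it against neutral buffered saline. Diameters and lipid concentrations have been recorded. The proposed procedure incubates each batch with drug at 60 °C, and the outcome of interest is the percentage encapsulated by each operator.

Every batch will be brought to 60 °C and held there with the drug, as proposed. A probe in a dummy tube will verify the temperature, since inadequate warming could masquerade as a difference between operators.

An unheated incubation in pH 9 Tris would be preferable for Span 60/cholesterol/Solutol niosomes, which take up doxorubicin readily and seem to lose their gradient when hot. The present batches are built from a long-chain saturated phospholipid. Such bilayers retain the gradient and generally require heat for efficient uptake, so neither the temperature nor the buffer needs amendment.

Each operator will incubate three aliquots for 60 minutes, protected from light, at a drug-to-lipid mass ratio of 1:10. Once the aliquots have cooled, spin desalting columns will remove unencapsulated drug. Doxorubicin will be measured by absorbance in detergent-lysed samples, and phospholipid will be assayed alongside it. Encapsulation will equal the drug-to-lipid ratio after the column divided by the ratio before it, multiplied by 100. We will report each operator's mean and range, noting that one batch per person cannot distinguish operator effects from batch variation.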